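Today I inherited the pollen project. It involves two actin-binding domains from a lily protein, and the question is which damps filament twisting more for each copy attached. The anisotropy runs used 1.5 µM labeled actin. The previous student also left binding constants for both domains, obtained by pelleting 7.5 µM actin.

I first need to know how many copies were actually attached. Constants from concentrated actin might mispredict that, and accounting for depletion won't guarantee otherwise. The evidence is sparse, but one domain can deviate while a relative behaves, so I'll test both.

I'll cosediment each with 1.5 µM actin throughout the titration range, scaling the volume fivefold and reproducing the optical runs' label, stabilizer, buffer and temperature. Bound domain divided by pelleted actin, in moles, gives occupancy. I'll compare damping at equal occupancy and overlay the inherited predictions to see whether they held.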